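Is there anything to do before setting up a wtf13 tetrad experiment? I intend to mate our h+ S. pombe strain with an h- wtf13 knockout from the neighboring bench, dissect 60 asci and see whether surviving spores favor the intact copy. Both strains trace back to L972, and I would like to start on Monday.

Yes, sequence wtf18 and the other closest antidote-only paralogs from the very colonies you will mate. Common descent is not enough, because certain L972 derivatives have picked up wtf18-2, which shields spores from wtf13. If both of yours have it, only about half the survivors will inherit wtf13 instead of almost 90%, and you could wrongly call it inactive. Use unique flanking primers, read the entire genes, and check for a last exon resembling the driver's. If both strains match the reference, start dissecting. If either has wtf18-2, delete it first so that neither does.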